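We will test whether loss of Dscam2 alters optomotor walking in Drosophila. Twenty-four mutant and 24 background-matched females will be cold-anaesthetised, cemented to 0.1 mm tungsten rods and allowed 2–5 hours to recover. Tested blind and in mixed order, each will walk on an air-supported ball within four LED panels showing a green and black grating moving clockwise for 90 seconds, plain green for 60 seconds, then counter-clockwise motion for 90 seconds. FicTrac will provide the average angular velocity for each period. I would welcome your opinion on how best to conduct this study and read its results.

A walking fly turns with wide-field motion, so its optomotor response changes sign when the grating reverses. A crooked tether, uneven airflow, tracking offset or arena asymmetry could also produce turning, but that bias would keep its direction. Taking half the difference between the signed clockwise and counter-clockwise velocities cancels a steady bias, and the plain green period shows turning without motion. With both genotypes tested blind and in mixed order, such bias will not pass for motion tracking.

The design is sound as planned. Calculate that score for each fly, with clockwise positive, and compare the two groups of 24 using Welch's t-test, reporting the difference and its confidence interval. Set a minimum walking criterion beforehand, and show all three periods alongside forward speed from FicTrac.

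Controls should score clearly positive. In mutants that walk normally, a lower score means a weaker optomotor response, a score near zero means no net following, and a negative score means turning against the motion. Similar scores mean no detectable change with this grating.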